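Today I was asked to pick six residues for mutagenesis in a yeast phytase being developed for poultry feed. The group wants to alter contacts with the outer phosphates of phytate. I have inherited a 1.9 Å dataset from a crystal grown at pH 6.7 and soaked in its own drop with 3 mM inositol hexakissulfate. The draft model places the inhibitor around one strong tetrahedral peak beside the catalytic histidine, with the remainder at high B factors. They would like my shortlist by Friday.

Ordinarily I would list residues within 4 Å of the ligand, but those distances mean nothing if the ligand was never there. A single tetrahedral peak suggests free phosphate or sulfate. I will calculate an omit map, and unless the whole molecule returns, I need a new complex before choosing mutations.

My first suspect is the soak at pH 6.7. A mimic this charged can bind about a hundred times less tightly after a shift of 2.5 units, even if phytate itself still binds. There is little evidence on how general that is, so I will determine IC50 from pH 6.7 to 2.5 with phytate held constant.

Whichever tolerated pH inhibits best becomes my soaking condition. I will make it fresh, with about 0.6 M buffer to overwhelm carryover and inhibitor just short of precipitation. My cryoprotectant must match it in pH, buffer and inhibitor.

I can rank contacts once the density shows the full ring and the axial substituent fixes its orientation. I should warn the group today that Friday's list would be provisional.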